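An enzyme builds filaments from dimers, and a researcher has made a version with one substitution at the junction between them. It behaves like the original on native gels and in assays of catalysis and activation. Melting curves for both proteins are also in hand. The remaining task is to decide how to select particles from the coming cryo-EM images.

If dimers function alone, activity cannot report polymerization. Gels report association only under gel conditions. Normal results thus permit grids of almost entirely free dimers, which tracing overlooks.

Assembly depends on the junction, so altering it is the stronger clue, especially when Tm(variant) − Tm(original) is negative. Therefore, blob-pick dimers first, using boxes 1.5–2 times their length, a larger pick for pairs and no helical symmetry. Since supporting evidence is sparse, inspect both proteins frozen alike, and trace filaments wherever they actually appear.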